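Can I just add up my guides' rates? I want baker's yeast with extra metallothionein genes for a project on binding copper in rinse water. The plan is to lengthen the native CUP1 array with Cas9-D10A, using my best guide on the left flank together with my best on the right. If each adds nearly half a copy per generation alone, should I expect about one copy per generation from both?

**Best answer:** Don't count on it. At native CUP1, two strong guides can beat either alone yet fall short of their sum. A strong guide with a moderate partner can be two to three times as fast as that pair, and even a nearly inactive partner can help. The advantage belongs to the particular pair, so measure it. In your final strain, run your planned pair beside your best guide with one or two weaker opposite-flank partners, including single guides and a non-targeting control. Divide copies gained by generations, and keep the fastest pair.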